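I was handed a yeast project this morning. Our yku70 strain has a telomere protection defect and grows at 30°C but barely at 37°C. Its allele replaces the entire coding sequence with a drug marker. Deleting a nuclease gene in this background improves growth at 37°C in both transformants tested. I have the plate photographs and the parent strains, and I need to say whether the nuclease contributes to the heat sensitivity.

Growth like this arises when a deletion removes something harmful, or when cells regain a heat-labile mutant protein, sometimes through a suppressor. With an unstable point mutant, I would therefore blot at restrictive temperature first, even with two transformants agreeing. But our allele has no coding sequence, so there is no Yku70 to regain or measure. I will do the usual cross and spot fresh segregants of all four genotypes at both temperatures. If the doubles consistently outgrow the yku70 singles, I will report that the nuclease contributes to the defect.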